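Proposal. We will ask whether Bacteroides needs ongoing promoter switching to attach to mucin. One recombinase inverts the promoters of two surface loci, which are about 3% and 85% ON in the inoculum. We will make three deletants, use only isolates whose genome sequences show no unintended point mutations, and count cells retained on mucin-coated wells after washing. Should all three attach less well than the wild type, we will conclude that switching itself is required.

Review. Secondary mutations would be the standard criticism, and the sequencing answers it.

My concern is that a mixed population is being compared with a few clones arrested in single states. Arrest tends to catch the prevailing state, so replicates can agree while all lacking something that a minority of the original population supplied.

About four cells in five here should have the first promoter OFF and the second ON, and all three deletants may well be of that type. If the 3% with the first promoter ON do most of the attaching, the mutants will attach poorly, and the authors will credit switching with what one locus does when steadily expressed. The proposed result could not separate these explanations.

They need all four locked combinations, and further deletions are an inefficient route to the rare ones. I recommend deriving them from one deletant by temporarily restoring the recombinase. A plasmid-borne copy can remove the wild type's orientation bias, plausibly because it is expressed more strongly, though this is unproven.

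Use a replicating shuttle plasmid, and maintain selection until PCR shows both orientations of each promoter well represented. Cure several cultures by passage without antibiotic, type the sensitive clones, and confirm loss of the plasmid and intact gene. Then assay several independent isolates of each combination. If any locked combination attaches as well as the wild type, ongoing switching is not required.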